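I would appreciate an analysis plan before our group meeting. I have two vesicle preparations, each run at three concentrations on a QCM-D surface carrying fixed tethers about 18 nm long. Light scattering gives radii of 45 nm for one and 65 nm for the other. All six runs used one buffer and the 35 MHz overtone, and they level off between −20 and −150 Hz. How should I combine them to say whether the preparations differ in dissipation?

Aim to collapse each preparation's runs onto one curve, ΔD = a|Δf|^0.85, and compare the two values of a.

Set Δf and ΔD to zero just before vesicles arrive. Discard points comparable to drift, and bin the remaining binding data. Check that each run is straight on log-log axes with a slope around 0.85. Then hold that exponent fixed and obtain ln a as the average of ln ΔD − 0.85 ln |Δf|.

Your concentration series provides a useful test: plots of ΔD/|Δf|^0.85 against |Δf| should be horizontal and overlap within each preparation. Quote a with its units, exponent and fitted interval. If the preparations need different exponents, compare their ΔD at a shift both reach.

Avoid the customary extrapolation of ΔD/|Δf| to zero. On tethers, frequency tracks coverage proportionally but dissipation lags behind, making the ratio vary as |Δf|^−0.15 without a measurable plateau. Your three concentrations would give three intercepts for the same vesicles.

Bigger particles also raise a, so match the sizes before interpreting any difference as softness.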